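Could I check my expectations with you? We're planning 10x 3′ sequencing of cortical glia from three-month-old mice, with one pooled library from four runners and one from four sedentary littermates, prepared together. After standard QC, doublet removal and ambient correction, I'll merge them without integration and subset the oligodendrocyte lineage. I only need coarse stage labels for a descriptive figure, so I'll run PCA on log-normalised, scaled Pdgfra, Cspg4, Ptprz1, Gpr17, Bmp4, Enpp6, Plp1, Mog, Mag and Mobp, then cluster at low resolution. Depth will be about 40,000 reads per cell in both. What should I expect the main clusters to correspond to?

Your PCA can only see the ten genes you give it, and they form three blocks. Pdgfra, Cspg4 and Ptprz1 mark precursors; Gpr17, Bmp4 and Enpp6 span commitment and early differentiation; and Plp1, Mog, Mag and Mobp rise with myelination. The question is whether anything in the design could rival those contrasts.

With one library per condition, running and library effects are inseparable, and you aren't integrating. However, the samples are prepared together and sequenced to similar depth, and modest shifts in these genes are small beside their nearly on-or-off differences between stages. Dissociation stress accumulates while cells wait for loading, but mainly affects immediate early and heat shock genes, which aren't in your panel. Myelin transcripts also leak into the suspension. After ambient correction, though, residual Plp1 in a precursor should be far below the level in a mature cell.

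Running itself could encourage precursors to divide and differentiate, and an early burst might have subsided by collection. Either way, cells would be travelling through the same sequence of states, so this would alter how many occupy each cluster without changing what the clusters mean. At three months the cortex is still making oligodendrocytes, but the intermediate stages are brief and many cells die during them, so that population will be small in both groups.

I would expect the main clusters to correspond to maturation stage, with runner and sedentary cells mixed within each. The first component should separate precursors from mature oligodendrocytes, giving two large groups, and a smaller group of committed or newly formed cells should stand out through Gpr17, Bmp4 and Enpp6. I'm very confident about the two large groups and somewhat less sure that the intermediate one will get its own cluster at low resolution, since it may join a neighbour. If the mature cells split by myelin transcript level, both parts can take the same coarse label. For your descriptive figure, go ahead as planned.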